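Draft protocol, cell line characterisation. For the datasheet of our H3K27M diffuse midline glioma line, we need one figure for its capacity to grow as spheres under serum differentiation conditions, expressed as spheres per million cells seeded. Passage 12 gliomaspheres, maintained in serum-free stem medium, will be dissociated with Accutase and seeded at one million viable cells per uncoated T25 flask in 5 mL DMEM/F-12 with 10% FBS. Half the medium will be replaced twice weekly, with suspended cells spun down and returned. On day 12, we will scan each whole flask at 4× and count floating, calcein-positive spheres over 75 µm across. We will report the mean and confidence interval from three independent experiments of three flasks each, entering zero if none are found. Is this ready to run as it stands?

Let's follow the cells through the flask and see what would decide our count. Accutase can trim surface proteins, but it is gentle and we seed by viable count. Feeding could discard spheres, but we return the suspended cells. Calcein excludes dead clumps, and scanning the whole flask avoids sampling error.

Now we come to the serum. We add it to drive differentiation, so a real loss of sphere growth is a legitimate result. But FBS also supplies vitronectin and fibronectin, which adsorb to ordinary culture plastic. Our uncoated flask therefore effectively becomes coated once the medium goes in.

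We should expect many cells to attach and flatten, which is part of the challenge we intend. Any floating spheres must then come from cells that resist it or recover from it. Will they have done so by day 12? The draft gives no reason for that date, and one scan cannot separate a line that has lost the capacity from one that has yet to show it.

We can't work out whether recovery happens or how long it takes. There is limited experimental evidence that H3K27M lines can flatten, pass through two to three weeks of increased death, and only then produce floating spheres again. Some never do, but a count on day 12 could give zero for either kind.

So the protocol isn't ready. We should keep the seeding and feeding as drafted, carry the flasks through the die-off without passaging, and scan them weekly. Those images will show whether spheres disappear and then return and enlarge, and will help us distinguish regrowth from clumps formed at seeding. We take the datasheet figure at day 35 and state the day beside it. If the flasks are still bare of spheres, we record none detected by that day.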